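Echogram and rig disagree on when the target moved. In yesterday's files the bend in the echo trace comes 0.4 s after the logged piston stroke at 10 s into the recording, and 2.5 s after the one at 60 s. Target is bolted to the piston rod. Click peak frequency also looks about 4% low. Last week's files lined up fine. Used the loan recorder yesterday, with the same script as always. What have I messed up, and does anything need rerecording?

Your script is almost certainly assuming the usual sample rate, while the loan recorder sampled about 4.2% faster. Nothing should need rerecording. Reading samples too slowly stretches time and lowers frequency together, and 62.5 s divided by 60 s is 1.042. That fits 500 kHz read as 480 kHz, or 400 kHz read as 384 kHz.

Compare the rate in one of yesterday's file headers with the one your script uses. If they differ, change the script to read the rate from each file. If they agree, the header itself is probably wrong, so check the recorder's settings and any export step. You can also recover the true rate by regressing echo bend times on logged stroke times and multiplying the assumed rate by the slope.

Then rerun everything from the raw files with the correct rate, without resampling. Click intervals, echo ranges and filter frequencies were all affected, so shifting the echogram alone won't do. The bends should now match the strokes at both 10 s and 60 s, and peak frequency should return to normal. Any small constant gap left over is a start offset or piston lag, which you can handle separately.

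Before the recorder goes back, record a known tone or two taps a measured few minutes apart to confirm its rate. If you need click levels, record a known voltage at yesterday's gain too, because your script may also have your usual recorder's calibration built in.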